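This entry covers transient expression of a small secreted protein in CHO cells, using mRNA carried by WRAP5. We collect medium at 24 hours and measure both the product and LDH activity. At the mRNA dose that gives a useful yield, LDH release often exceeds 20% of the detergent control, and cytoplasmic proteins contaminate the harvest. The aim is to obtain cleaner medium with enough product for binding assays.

1. Confirm that a lower dose will not do, since that is the quickest remedy.
2. Otherwise, plan to mix a month before transfection. Last-minute mixing seems safest, but assembled particles can lose most of their toxicity in storage and still express well. This rests on limited HeLa reporter work, so it needs confirming in CHO cells.
3. Add mRNA to WRAP5 in equal volumes of 5% glucose, using 3 nmol of peptide per microgram to give charge ratio 5. Rest the mixture for 30 minutes and sonicate for five.
4. Date the tube and hold it at 4 °C for 30–90 days, because age is part of the formulation. Whether shorter storage helps is unknown.
5. Check for aggregation by light scattering, looking for 50–90 nm and polydispersity around 0.4 or less.
6. Test stored and newly mixed particles from the same stocks on one plate, so that culture differences cannot mimic a benefit.
7. Keep the stored batch if LDH drops and yield suffices. Losing both signals suggests that material has been lost.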